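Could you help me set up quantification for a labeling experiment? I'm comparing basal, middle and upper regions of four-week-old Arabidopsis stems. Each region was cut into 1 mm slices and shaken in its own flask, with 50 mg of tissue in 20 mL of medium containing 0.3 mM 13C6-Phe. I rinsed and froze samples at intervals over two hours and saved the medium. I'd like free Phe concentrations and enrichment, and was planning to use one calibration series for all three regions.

Your shared calibration series is the right starting point. Upper tissue needs much lower standards when label enters through the bottom of a whole cut stem, because the lignifying base appears to remove Phe before it travels farther. Your regions were sliced and bathed separately, so none lay downstream of another. Each flask also held 6 µmol of Phe, a large excess for that much tissue.

1. Extract all regions at the same ratio of solvent to fresh weight.
2. Prepare one broad dilution series containing labeled and unlabeled Phe. Inject an early and a late extract to confirm coverage, and dilute anything above the top standard.
3. Check spike recovery in each region, since older and younger tissue can give different matrix effects.
4. Calculate nmol/g as extract concentration × extract volume ÷ tissue mass.
5. Calculate enrichment as labeled/(labeled + unlabeled), and plot it alongside pool size over time.

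You can read regional differences as differences in the slices' own uptake and metabolism, with no adjustment for their original height.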